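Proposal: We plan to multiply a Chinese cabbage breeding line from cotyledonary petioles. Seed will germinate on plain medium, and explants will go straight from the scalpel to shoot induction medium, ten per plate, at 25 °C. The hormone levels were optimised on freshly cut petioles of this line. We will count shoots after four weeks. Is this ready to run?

Review: Reusing a medium optimised on healthy tissue made me pause, since an added stress can change both how well tissue recovers and what it needs. In this crop, Agrobacterium infection cuts shoot numbers and can raise the NAA requirement. Transformation therefore calls for 50 µM tenoxicam during germination, probably to lower defences in advance, and for NAA tuned on inoculated explants.

Both measures address infection, however, and your explants never meet bacteria. They will be in the same state as those used to optimise the medium. Germinate on plain medium, keep your hormone levels, and count shoots at four weeks as proposed.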